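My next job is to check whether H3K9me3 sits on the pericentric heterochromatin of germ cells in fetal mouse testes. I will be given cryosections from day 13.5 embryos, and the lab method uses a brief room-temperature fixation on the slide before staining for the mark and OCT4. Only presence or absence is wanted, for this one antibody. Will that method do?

I remember that routine fixation makes H3K9me3 look lost from day 11.5 germ cells, where it is merely reduced. That calls for a 30-minute post-fix at 37 °C and a look at spreads. Even at day 13.5, routine sections miss H4K20me3 in some germ cells and largely miss pericentric HP1β.

My only target, however, is H3K9me3 at day 13.5, and by then routine fixation shows it again. I will follow the lab method unchanged and score signal over the DAPI-dense regions of OCT4-positive nuclei.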